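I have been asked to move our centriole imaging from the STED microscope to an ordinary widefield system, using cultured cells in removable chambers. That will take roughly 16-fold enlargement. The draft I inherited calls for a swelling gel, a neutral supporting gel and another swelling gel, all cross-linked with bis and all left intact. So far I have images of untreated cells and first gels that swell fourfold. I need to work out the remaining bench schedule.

Ordinarily I would pour each gel straight into the last, but that lets the networks bond. Bis that reacted at just one end leaves a vinyl group for the next polymerization to pick up. Those links could restrict swelling or warp a centriole, whichever microscope I use. Rinsing won't help, since the groups are attached.

I therefore need to use them up while no monomer is present. I'll rock the expanded gels in 0.2% ammonium persulfate and 0.2% TEMED in pure water for 2.5 hours at 37 °C. Two 30-minute water washes follow, first at 37 °C and then at room temperature, so stray initiator can't set the next mixture early.

The neutral gel stays, because it limits shrinkage in the ionic monomer. It also brings fresh vinyl groups, so I must book the whole treatment again before the last casting and check that my dyes survive.

I don't know how much this will gain us. I'll leave some chambers untreated and compare scale and distortion against the starting images.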